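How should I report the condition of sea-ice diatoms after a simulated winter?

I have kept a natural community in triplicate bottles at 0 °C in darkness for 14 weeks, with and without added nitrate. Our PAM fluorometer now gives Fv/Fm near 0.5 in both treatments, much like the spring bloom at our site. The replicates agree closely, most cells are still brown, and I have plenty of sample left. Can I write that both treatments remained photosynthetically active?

That sentence could credit your diatoms with activity they no longer have. Fv/Fm gives the potential efficiency of whatever photosystem II still fluoresces. After long incubation it can stay near 0.5 even when electron transport under light is undetectable. Close agreement does not help, because every bottle can mislead in the same way. The deciding measurement is a rapid light curve.

1. Dark-adapt each sample for a consistent period of at least five minutes, and record Fv/Fm = (Fm − Fo)/Fm.
2. Expose the same sample to increasing light, for example in nine 20-second steps. Choose a range that saturates fresh material from your site.
3. At each irradiance E, record the fluorescence F and the saturating-pulse maximum Fm′. Calculate Y = (Fm′ − F)/Fm′, then the relative electron transport rate, rETR = 0.5 × Y × E. The 0.5 assumes that both photosystems share light equally.
4. If there is a measurable response, fit rETR = E/(aE² + bE + c) and calculate rETRmax = 1/(b + 2√(ac)). Compare it with a starting value if you have one. If there is no response, check the instrument with a filtered blank and active algae, then report transport as undetectable.
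5. Count pigmented and unpigmented cells, noting collapsed cells and chytrid fungi. This is only a cross-check, since brown cells can also lack transport.

Claim activity, and compare the treatments' photophysiology, only where transport is measurable. If you cannot run curves, say that variable fluorescence persisted but active photosynthesis was not established.

Undetectable transport does not prove death. To test for dormancy, restore favourable conditions and repeat the curves over a week or more.

How often or how quickly this mismatch develops in diatoms is uncertain. Next time, take both measurements at the start and at every sampling, weekly at first.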